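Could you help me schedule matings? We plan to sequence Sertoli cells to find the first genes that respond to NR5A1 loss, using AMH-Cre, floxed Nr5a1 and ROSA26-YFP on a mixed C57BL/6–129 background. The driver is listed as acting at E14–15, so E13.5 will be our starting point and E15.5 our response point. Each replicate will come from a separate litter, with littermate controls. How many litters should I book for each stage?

Litter effects are the usual concern, but independent litters with their own controls take care of those. Before counting replicates, look at your starting point, which is defined as "before" by someone else's date.

A reported date says that an event had happened by the time somebody looked. How much earlier it began depends on which stages went unexamined and how sensitive the assay was. With gene deletion, leftover RNA and protein hide the start still further.

Your E13.5 cells could already lack NR5A1, and its targets could be falling. You would subtract part of the early response as baseline and might call later, secondary changes the first ones. Extra replicates would only make that mistake more precise.

This driver can switch on YFP in essentially all Sertoli cells by E12.5, with NR5A1 still present then and gone at E13.5. Results are mixed between labs, so book a staining pilot before the sequencing litters. Collect E11.5, E12.5, E13.5 and E14.5, sexing the youngest embryos by PCR. For each embryo, score the fraction of Sertoli cells with YFP and the fraction of those lacking NR5A1. E11.5 is only a candidate for an unrecombined stage, so go earlier if it is labeled. Then put your replicates at the last stage with normal protein and the first without it, which may well be E12.5 and E13.5.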